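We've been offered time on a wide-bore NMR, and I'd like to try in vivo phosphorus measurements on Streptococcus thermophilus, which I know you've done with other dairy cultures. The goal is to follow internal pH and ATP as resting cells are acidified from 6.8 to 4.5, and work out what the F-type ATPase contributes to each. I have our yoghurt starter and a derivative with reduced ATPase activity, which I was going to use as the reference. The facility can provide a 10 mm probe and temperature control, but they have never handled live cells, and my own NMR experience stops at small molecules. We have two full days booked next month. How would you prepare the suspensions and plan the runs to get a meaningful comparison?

I'd compare both strains with and without lactose, because starved cells may have too little ATP to detect or to pump protons. Use the starter as the reference and add DCCD-treated cells, since the derivative retains some activity. Try 0.2 to 1 mM with a solvent control, checking that glycolysis continues.

Grow in lactose M17, harvest in late exponential phase, wash twice, and resuspend at about 40 mg dry weight per mL in 50 mM MES with 2 mM phosphate and 5% D2O. Allow 3 to 4 mL per run, keep briefly on ice, and measure at 42 °C.

Start with 45 to 60 degree pulses, 0.5 second repetition and two to five minute blocks, with a methylenediphosphonate capillary reference. Record a fully relaxed spectrum for saturation corrections, and calibrate phosphate shift against pH in cell extract. It becomes insensitive below about pH 5.5, so keep radiolabelled benzoate distribution as a fallback, plus luciferase samples for ATP.

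Use day one for setup and both strains at 6.8, 5.5 and 4.5, with fresh aliquots each time. Use day two for independent cultures and DCCD. A smaller pH gradient with preserved ATP after inhibition would support ATP-driven pumping. If acid raises ATP only in the starter, check that the rested derivative makes ATP normally from lactose at 6.8 before crediting the enzyme, since generally impaired metabolism could also give a flat trace.

Above all, rehearse on the bench. Dense suspensions settle, consume 20 mM lactose within minutes and acidify themselves, so establish mixing, feeding and buffering beforehand.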